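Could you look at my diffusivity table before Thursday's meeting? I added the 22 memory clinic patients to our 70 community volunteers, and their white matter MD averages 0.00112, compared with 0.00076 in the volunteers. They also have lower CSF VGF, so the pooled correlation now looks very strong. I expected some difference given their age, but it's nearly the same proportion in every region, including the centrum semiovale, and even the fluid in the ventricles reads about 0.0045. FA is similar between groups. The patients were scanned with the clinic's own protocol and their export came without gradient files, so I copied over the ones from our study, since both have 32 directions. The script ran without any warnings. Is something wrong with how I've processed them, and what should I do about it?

Yes, the copied gradient files are almost certainly the problem. Water at body temperature diffuses at about 0.003 mm²/s, so 0.0045 isn't biological. Both tissue and ventricles are about 1.5 times too high, as expected if the clinic used b = 1500 and your file says 1000. A wrong b-value scales all diffusivities equally, leaves FA unchanged and triggers no warning.

- Get the original DICOMs and convert them with dcm2niix to recover each patient's bval and bvec files. Failing that, ask the clinic's physicist for the protocol and gradient table.
- Replace both files, because 32 directions needn't mean the same directions or order. Rerun from eddy correction onward.
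- Check that ventricular MD is near 0.003 and that the principal directions follow the callosum and corticospinal tracts.

Dividing by 1.5 gives about 0.00075, but use that only as a sanity check. Even correctly fitted MD depends on b-value and protocol, and your protocol is completely confounded with patient group, so harmonization can't separate them. Scanning a few volunteers on both protocols would help estimate the offset.

For Thursday, drop the pooled correlation, which probably reflects two clusters separated by the scaling error. Show VGF against MD in the 70 volunteers, adjusted for age and sex, and mark the patients as awaiting reprocessing. Once corrected, analyze them separately. Before interpreting any remaining association biologically, see how much it shrinks when you add head-size-adjusted ventricular volume, since larger ventricles may both dilute VGF and raise MD through CSF contamination of voxels.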